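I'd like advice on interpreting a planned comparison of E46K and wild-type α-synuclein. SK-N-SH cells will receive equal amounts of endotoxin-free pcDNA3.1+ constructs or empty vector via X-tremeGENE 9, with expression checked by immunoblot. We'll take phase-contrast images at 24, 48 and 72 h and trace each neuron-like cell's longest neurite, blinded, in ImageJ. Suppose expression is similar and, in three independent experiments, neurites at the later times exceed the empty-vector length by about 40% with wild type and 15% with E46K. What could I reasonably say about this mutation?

If this comparison misled you despite matching blots, the likeliest weak point would be which cells ended up being traced. A blot loaded by equal protein says little about cells that have detached, so E46K could conceivably injure the culture and leave shorter neurites without specifically affecting outgrowth.

To explain your result, though, that injury would have to remove about 25 of the 40 percentage points gained with wild type. If E46K did it by killing the expressing cells, you would need to lose roughly 60% of them, which should noticeably weaken its band. Reagent and DNA burdens are matched, the preparations are endotoxin-free, and E46K neurites still exceed the empty-vector length. Substantial damage should also show as rounding, beading or falling density across your three imaging times. Subtle stress remains possible, but if the E46K protein causes it, it is a mechanism for the mutation's effect and leaves the comparison valid.

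The blot also averages over cells, so similar bands could hide different proportions of transfected cells. That would require a roughly two- to threefold difference in efficiency, offset by higher expression per cell and repeated in three experiments. This is unlikely for plasmids differing by one codon. Tracing untransfected neighbours should simply dilute both effects.

You could reasonably say that, at comparable expression, E46K promotes neurite elongation less effectively than wild-type α-synuclein in SK-N-SH cells, retaining roughly 40% of the wild-type gain. Base that on the direct comparison between the two constructs, and report cell density and morphology from the images you already have. It is consistent with partial loss of this activity, although whether the remaining 15% differs from empty vector depends on your spread. It would not show that E46K shortens neurites below baseline, or explain how the mutation causes Parkinson's disease.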